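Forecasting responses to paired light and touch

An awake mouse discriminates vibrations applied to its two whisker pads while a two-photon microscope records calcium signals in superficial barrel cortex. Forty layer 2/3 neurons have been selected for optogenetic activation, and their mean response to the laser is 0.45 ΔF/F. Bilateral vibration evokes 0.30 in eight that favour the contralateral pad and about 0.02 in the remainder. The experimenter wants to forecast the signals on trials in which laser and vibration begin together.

Most people would add the two responses and then trim every total to allow for sensory-evoked inhibition. That underestimates the eight driven cells by the whole amount trimmed, because neurons well driven by the whiskers reach approximately their linear sum. Net suppression is concentrated in untuned and ipsilateral-preferring neurons.

Begin by sorting the cells on independent trials. The area under the ROC curve (AUC) between stimulus sides gives preference. A second AUC, between stimulus and blank trials, gives responsiveness when rescaled as 2 × AUC − 1.

Let P be a group's laser response and S its vibration response. For responsive, contralateral-preferring cells, forecast P + S, here 0.75. For the remainder, forecast P + S − D, with D initially 0.1 ΔF/F, here 0.37. Touch should thus make most of these targets respond less than they do to the laser alone.

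The starting value of D is provisional and may vary with indicator, power and timing. Measure the combined response C in an interleaved pilot, then replace D with P + S − C for each class.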